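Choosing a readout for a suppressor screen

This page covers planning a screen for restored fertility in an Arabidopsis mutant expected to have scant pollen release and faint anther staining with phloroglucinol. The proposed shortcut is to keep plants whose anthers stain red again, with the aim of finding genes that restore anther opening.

Confirm that the starting mutant fails to open before screening for restored opening.

1. Examine toluidine blue sections at stages 11 to 13, scoring opening at 13. Faintly staining anthers can open normally, as they do in cand1-3, where most pollen aborts.
2. Alexander-stain whole anthers, because green, collapsed grains reveal abortion that a lignin stain misses.
3. Include wild type and at least three biological replicates in both, to establish what is normal.
4. Screen for opening only if the mutant stays shut. For abortion, select on viable pollen, since redness need not track fertility.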